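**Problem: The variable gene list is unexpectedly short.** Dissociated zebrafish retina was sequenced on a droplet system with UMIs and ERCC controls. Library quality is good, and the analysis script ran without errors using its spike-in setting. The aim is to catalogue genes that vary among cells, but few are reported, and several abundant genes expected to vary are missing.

**Likely cause:** Spike-ins can be much noisier than endogenous genes, inflating a fitted threshold.

**Remedy:** Exclude them and use a calculated Poisson baseline. With gene counts k_i and endogenous totals N_i across n cells, set M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Technical noise gives V/M near one. Call genes against repeated Poisson(N_i × M) simulations at a controlled false discovery rate. Avoid refitting to the cells, which absorbs biology.

**Verify:** Results vary across laboratories, so confirm that low-abundance genes, or a homogeneous RNA control, follow V = M.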